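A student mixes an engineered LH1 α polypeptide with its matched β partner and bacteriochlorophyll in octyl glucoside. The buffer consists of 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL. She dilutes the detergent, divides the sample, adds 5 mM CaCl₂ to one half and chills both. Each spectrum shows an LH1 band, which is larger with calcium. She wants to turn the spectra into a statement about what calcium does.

Start from where the signal comes from. Pigment is distributed among free molecules, B820 subunits and LH1, which absorb at different wavelengths. The LH1 band relative to the free pigment band therefore tracks assembly. Call this baseline-corrected ratio R. The effect of calcium on that ratio is then F = R(with calcium)/R(without calcium).

This comparison breaks down if something else drives the denominator below detection. Salt can do that to marginally stable engineered polypeptides at an ionic strength of only about 0.06 M, making helpful calcium look essential.

So evaluate I = ½Σcz², where c is each ion's molar concentration and z is its charge. Tris base is neutral, and her Tris hydrochloride supplies about 0.014 M each of protonated Tris and chloride. Thus I = ½(0.014 + 0.014) = 0.014 M. Her buffer is already low in ions, and her denominator is measurable.

The ordinary reading holds. She should calculate F and report that adding CaCl₂ enhances assembly, stating the buffer's ionic strength and the further 0.015 M from CaCl₂. Peak positions should be reported separately.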